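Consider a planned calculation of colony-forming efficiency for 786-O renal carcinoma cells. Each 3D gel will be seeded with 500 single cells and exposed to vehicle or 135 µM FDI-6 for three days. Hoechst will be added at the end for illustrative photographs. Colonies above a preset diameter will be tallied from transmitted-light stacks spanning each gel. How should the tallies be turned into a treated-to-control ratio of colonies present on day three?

Start from what lets an object enter the tally. If a gel holds C qualifying colonies and each is detected with probability p, the expected tally is pC. A ratio of tallies therefore equals the true ratio multiplied by p(treated)/p(vehicle).

That extra factor matters when cells are detected through their nuclei. In 786-O gels, three days of 135 µM FDI-6 leaves around half the cells without a nucleus visible in live Hoechst images. A nuclear count would miss those cells, and one would need to look for their bodies with calcein and transmitted light.

Here, however, a colony enters the tally through its transmitted-light outline. Hoechst contributes only photographs. Whatever makes the nuclear signal disappear, that signal plays no part in p, and the ordinary calculation follows:

Efficiency = colonies counted / 500.

Relative efficiency = mean treated efficiency / mean vehicle efficiency.

Because seeding is equal, the 500 cancels. The result describes colonies present on day three, as requested, and makes no claim about later growth. Apply the same diameter cutoff to every gel and divide the mean treated tally by the mean vehicle tally.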